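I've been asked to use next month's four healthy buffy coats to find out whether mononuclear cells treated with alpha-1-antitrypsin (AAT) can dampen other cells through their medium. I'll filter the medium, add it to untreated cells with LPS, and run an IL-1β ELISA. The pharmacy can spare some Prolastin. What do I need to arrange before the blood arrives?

I should get native Zemaira and build the experiment around it. Its filtrate cuts IL-1β release by roughly a quarter to a half, whereas Prolastin filtrate does nothing detectable. Recombinant, affinity-purified and oxidized Zemaira preparations are inactive too, so equal milligrams won't protect me from an empty result.

I'll exchange it into PBS, avoid oxidants, and give cells 4 mg/ml for 30 minutes in serum-free RPMI. A 3 kDa filter will remove the AAT, which would otherwise inhibit directly. Fresh cells then get filtrate plus 1 µg/ml LPS for six hours. I also need filtrates from PBS-treated cells and from each product without cells.

Could I just reduce the Prolastin? Free Cys232 is the probable difference, but another oxidation-sensitive feature might be responsible, so that would be a gamble.

I can pilot Prolastin alongside and accept it only if it consistently brings release below each donor's PBS control, beyond well scatter, with an inactive cell-free control. If Zemaira also fails, I'll examine the assay and lot. I'm ordering Zemaira today.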